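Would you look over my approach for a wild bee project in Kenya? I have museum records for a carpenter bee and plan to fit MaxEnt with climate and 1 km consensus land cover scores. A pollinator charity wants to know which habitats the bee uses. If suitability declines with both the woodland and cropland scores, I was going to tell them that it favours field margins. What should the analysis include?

Include a map of each pixel's maximum class score. Consensus values are low both where a cover type is scarce and where source maps disagree, so two falling curves do not establish a liking for margins.

In MaxEnt models of Southeast Asian invasive herbs and shrubs, suitability mostly falls as influential scores rise across contrasting classes, judging from curves and maps that have not been tested statistically. Whether this holds for African bees is unsettled, so assume neither answer. The screen needs no new data.

1. Examine the marginal curves, starting with classes above 5% permutation importance, and note whether unlike classes all decline.
2. Exclude open water and take the highest class score in every pixel.
3. Compare that map by eye with predicted suitability, looking for suitable sites with low maxima. No fixed cutoff applies.

Overlap would not prove misclassification, since the maps share the same layers. If suitable sites concentrate at low maxima, tell the charity that suitability is high where cover is uncertain or mixed, and leave out the claim about field margins.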